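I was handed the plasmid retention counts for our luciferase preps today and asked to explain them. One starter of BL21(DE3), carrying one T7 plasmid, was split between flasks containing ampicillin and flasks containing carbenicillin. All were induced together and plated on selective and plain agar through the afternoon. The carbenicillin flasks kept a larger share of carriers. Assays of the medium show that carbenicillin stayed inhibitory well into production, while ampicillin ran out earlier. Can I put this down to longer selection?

What else could have changed? I would hesitate if the drug had lasted longer because someone had turned down β-lactamase expression. Those cells would also have less marker protein to make, and that relief might improve retention with no help from the antibiotic. I would then need to compare both constructs in drug-free medium.

But these flasks all came from one starter with one plasmid. The marker and its expression signals are identical, so there is no cheaper construct to account for. If I left out the antibiotics, the two treatments would simply be the same culture. The ordinary reading holds.

I will divide selective colonies by plain colonies for each flask and time, subtract the ampicillin value from the carbenicillin value, and show the spread among replicates. Beside that, I will plot the measured time each drug stayed above its minimum inhibitory concentration for the host. My summary will say that carbenicillin improved retention by suppressing plasmid-free cells for longer. Whether we got more luciferase is a question for the activity assay.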